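When an alteration makes life difficult, the descendants that flourish may be those that found a way around it.

A heat-sensitive yeast mutant may grow better after another gene is deleted, yet owe its recovery to regaining its fragile protein, possibly through a compensating mutation. Rebuilding the strain renews the pressure, so a second isolate can tell the same false story.

In slow-growing mycobacteria, losing the ESX-5 secretion machinery is fatal unless the outer membrane is unusually permeable. Mutant hunts consequently yield cells with unrelated envelope faults, which persist when the gene is returned. In neither field does repetition remove the bias.

**Exercise**

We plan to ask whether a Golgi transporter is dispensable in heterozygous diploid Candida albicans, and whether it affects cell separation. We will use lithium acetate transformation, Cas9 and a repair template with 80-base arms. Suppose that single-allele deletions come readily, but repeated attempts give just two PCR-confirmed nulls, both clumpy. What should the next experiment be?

**Solution**

Pushing for a third null would repeat whatever filtering produced the first two. The missing transporter is the burden, and the counterpart of restored protein or a permeable membrane may be loss of heterozygosity (LOH). Independent nulls can all carry it on a chromosomal scale, possibly as their condition of survival. We could then mistake a vital gene for an optional one, and credit it with clumping caused by newly homozygous variants.

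Two matching nulls justify neither conclusion, so sequence them next, together with the immediate parent and the single-allele deletions. Plot allele fractions genome-wide and compare tracts that have shifted from 0.5 to 0 or 1. Similar rates in controls point to the procedure. A haplotype fixed only in nulls hints at selection, although two clones can match by chance.

If both have large LOH, add-backs can test clumping in that background, but cannot show that the parent would survive. For that, remove a covering copy from a verified heterozygous strain and sequence the survivors.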